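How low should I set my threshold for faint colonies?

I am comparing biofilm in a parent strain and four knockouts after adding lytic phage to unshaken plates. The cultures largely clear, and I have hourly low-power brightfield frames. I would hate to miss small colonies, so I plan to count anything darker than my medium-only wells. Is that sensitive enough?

Best answer: Overcounting may be your bigger risk. Once many cells burst, strains that make little matrix can collect into big masses that never appear in the parent. Your threshold would call those biofilm, and a defective knockout could look healthy. Medium-only wells cannot warn you of this.

Run a strain deleted for essential matrix synthesis genes beside the others, with and without phage, for the full duration. A regulatory knockout won't do, since it may still make some matrix. Segment everything identically and look at what the infected deletion strain produces. Those are the objects to reject.

If they are bigger than mature parental colonies, put an upper area limit between the two and use it everywhere. Add up inverted intensity in what remains, and report the masses separately. On wells you didn't tune on, the control should read almost zero and real colonies should survive. Try neighboring limits, and back up the ranking with a matrix stain. Rely on staining if sizes overlap or growth is confluent.

Support comes from a single host and phage, so your control decides whether you need the limit.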